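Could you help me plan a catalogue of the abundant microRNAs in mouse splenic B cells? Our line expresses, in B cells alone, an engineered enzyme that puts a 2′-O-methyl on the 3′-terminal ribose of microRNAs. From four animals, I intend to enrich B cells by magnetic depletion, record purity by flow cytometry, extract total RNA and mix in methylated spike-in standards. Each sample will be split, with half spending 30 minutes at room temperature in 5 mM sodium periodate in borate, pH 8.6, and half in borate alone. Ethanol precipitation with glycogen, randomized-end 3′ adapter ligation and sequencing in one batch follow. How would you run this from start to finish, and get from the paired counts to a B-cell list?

I'll start with what touches the RNA. Depletion leaves B cells largely unlabelled, and working cold limits activation. Periodate destroys the ligatable ends of unmethylated microRNAs from contaminating cells, while methylated ends survive. Borate binds diols reversibly and washes out, and half an hour at pH 8.6 causes little hydrolysis.

Could other diols consume the periodate? Glycogen and glycerol both would, but 50 µL contains 250 nmol of oxidant, a large excess over the RNA ends and trace carryover. Glycogen arrives after oxidation has finished, so it cannot protect contaminants. It could acquire some aldehydes, but brief contact followed by cold precipitation and washing is unlikely to cause serious losses, and the spike-ins would reveal them.

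Then I wonder about the methyl itself, which can slow ligation. Randomized ends, PEG and a long incubation reduce that bias, and methylated standards track recovery between halves. Residual bias could swap neighbouring ranks, but is unlikely to hide an abundant microRNA.

So I would run it as planned. I'd record purity, extract with small RNAs retained, and add unmethylated standards alongside the methylated ones before splitting. I'd use fresh periodate in the dark, precipitate both halves identically with sodium salt and glycogen, wash well, ligate with truncated T4 RNA ligase 2, and sequence together. Enzyme-negative B cells would usefully define background survival.

After trimming and mapping, I'd scale each library to its methylated standards and check that unmethylated standards fell by roughly 95% or more. For each animal, I'd calculate oxidised-to-mock retention, keep microRNAs consistently above background, and rank them by normalised oxidised counts. Retention reflects both B-cell origin and methylation efficiency, so I'd flag abundant but poorly retained species for comparison with purity and sorted cells. The result should be a sound list of abundant B-cell microRNAs, without implying that they are exclusive to B cells.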